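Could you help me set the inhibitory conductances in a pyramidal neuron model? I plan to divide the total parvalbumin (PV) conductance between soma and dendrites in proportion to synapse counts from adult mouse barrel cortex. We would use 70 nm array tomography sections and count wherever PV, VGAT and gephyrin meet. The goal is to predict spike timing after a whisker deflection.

Your gephyrin requirement would shift modeled inhibition toward the dendrites. In this preparation it discards around 10% of dendritic PV synapses but 20–33% of somatic ones.

Build the weights from PV boutons showing synapsin, GAD and VGAT on two or more consecutive sections, with GABA-A receptor α1 directly alongside on one. Since α1 may have gaps too, select roughly 100 PV/VGAT contacts in each compartment without viewing gephyrin or α1, then measure how often each is missing. Divide the conductance using the new counts, gephyrin-negative synapses included.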